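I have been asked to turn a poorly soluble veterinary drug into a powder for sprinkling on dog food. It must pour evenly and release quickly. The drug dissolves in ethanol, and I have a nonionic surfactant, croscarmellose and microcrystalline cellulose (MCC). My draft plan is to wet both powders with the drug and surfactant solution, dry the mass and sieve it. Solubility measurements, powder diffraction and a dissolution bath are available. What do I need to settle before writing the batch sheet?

Powders with identical ingredients can release a drug at very different rates, depending on which solids were present as the solvent evaporated. Ezetimibe with surfactant and croscarmellose gives twice the early release when MCC goes in after drying. Made as in my draft, it falls behind even a dry blend, and more surfactant does not rescue it. Both versions can be similarly soluble and mostly amorphous, so I cannot choose by solubility or diffraction.

My drug might follow ezetimibe, but labs working with different drugs get different results. Cannabidiol dried onto MCC and silica outpaces its dry blend. I therefore need a comparison.

First, I will borrow the ezetimibe proportions as a starting point, dissolving each 100 mg of drug with 75 mg of surfactant in 500 μL of ethanol and confirming that it all dissolves. I will mix this into 250 mg of croscarmellose alone, dry at 40 °C for 24 hours and sieve to 0.297–0.850 mm. Only then will I blend in 1000 mg of dry MCC for flow.

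Second, I will make the same composition with the MCC present during drying and take the same sieve fraction. A plain dry blend will be my reference.

Third, I will test equal doses in triplicate, sampling at 10 and 45 minutes. Provided it suits this drug, I will use 500 mL of 0.05 M acetate buffer at pH 4.5 with 0.45% sodium lauryl sulfate, at 37 °C with paddles at 50 rpm.

If late addition is fastest, I keep it. If the powder dried all together matches or beats it, I can save a step. If the dry blend keeps up with both, I can drop the solvent. Until those curves are in, the batch sheet will say to add MCC after drying.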